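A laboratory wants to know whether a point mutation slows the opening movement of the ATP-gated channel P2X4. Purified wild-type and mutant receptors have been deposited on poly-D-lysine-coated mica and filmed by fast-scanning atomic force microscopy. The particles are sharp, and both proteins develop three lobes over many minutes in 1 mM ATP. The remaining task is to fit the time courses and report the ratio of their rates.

Record both proteins on a less adhesive surface before fitting anything. Polylysine keeps receptors still, but it can stretch a response of seconds into minutes and raise the amount of ATP needed. Tight attachment may restrain the subunits, and the positive coating may capture ATP. If the support sets the pace, two different proteins can yield the same rate.

Treat the two samples identically:

1. Cover freshly cleaved, uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature.
2. Rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Leave out calcium, which can suppress the wider separation of the lobes.
3. Adsorb protein for about 30 minutes and rinse gently, aiming for at least ten separated particles per field.
4. Add 200 µM caged ATP, protected from light, and calibrate how much a flash releases.
5. Record a baseline at two frames per second, then uncage while scanning.
6. Allow the particles to wander. Locate them in every frame, align them, and average about ten at each time after the flash. This recovers detail without pinning them down.

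Confirm that UV alone does nothing and that washout reverses the change. Examine individual particles and averages without imposed symmetry, and never select only lobed particles. Then plot the lobed fraction against time and compare the proteins. If both finish within a frame or two, report the difference as unresolved, or scan faster if noise permits.

The evidence for the surface effect does not fully separate it from pH and ATP delivery, so check any difference in a supported bilayer. Describe the result as a rate of shape change, since lobe separation does not establish what the pore is doing.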